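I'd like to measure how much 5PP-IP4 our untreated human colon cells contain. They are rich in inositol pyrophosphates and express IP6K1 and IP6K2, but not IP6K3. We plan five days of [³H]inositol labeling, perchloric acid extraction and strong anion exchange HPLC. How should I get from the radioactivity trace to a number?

Incomplete labeling would be most people's concern, but five days should cover that. I'd look harder at naming a compound by when it leaves a column, since anything leaving alongside gets added to it. A palmitate-linked oligonucleotide in plasma runs in an albumin-sized peak even without albumin, possibly carried by other proteins of that size.

Your peak probably has a second occupant too, so its full area would overstate 5PP-IP4. Don't dismiss it, though. On evidence from one line, most of it can depend on IP6Ks even without treatment.

Label a double knockout in parallel, confirming that IP6K3, IP7 and IP8 are undetectable. Use standards and fine fractions to integrate the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak separately, because it rises in the knockout. Normalize to lipid counts and find the knockout-to-wild-type ratio, R, in at least three experiments. Multiply the wild-type peak by 1 − R for your estimate, which assumes an unchanged contaminant, and report the remainder as unidentified.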